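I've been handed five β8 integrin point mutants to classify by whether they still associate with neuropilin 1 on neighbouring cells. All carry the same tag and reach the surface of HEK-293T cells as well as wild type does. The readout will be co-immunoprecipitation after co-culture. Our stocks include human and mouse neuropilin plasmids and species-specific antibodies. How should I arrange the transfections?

It's tempting to test each mutant on its own, but that assumes one component can do the work of an assembly. When adjacent molecules brace a binding site or contribute to it, removing them hides real affinity. I'm reminded of HIV-neutralising antibodies that an isolated envelope subunit fails to capture, possibly because they favour the complete envelope.

My equivalent of that subunit is integrin without neuropilin alongside. Even wild type should come out blank, so harmless mutations would be indistinguishable from damaging ones.

What little evidence exists says β8 needs neuropilin supplied in its own cell to recover any from next door. Every bait population, including wild type, will therefore get the same amount of human neuropilin. After 24 hours I'll mix each with mouse-neuropilin cells, then harvest 48 hours later. Only mouse signal, divided by precipitated integrin, will count. Before I classify any mutant, wild type must clearly exceed the no-bait, empty-neighbour and pooled-lysate controls.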